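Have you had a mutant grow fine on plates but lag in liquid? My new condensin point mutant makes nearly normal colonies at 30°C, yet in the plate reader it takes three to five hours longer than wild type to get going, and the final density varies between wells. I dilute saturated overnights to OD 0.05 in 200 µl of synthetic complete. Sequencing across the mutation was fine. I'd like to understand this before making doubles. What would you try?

My best bet is that fewer of the mutant cells in your overnights are alive. OD counts dead and enlarged cells too, and a twofold to fourfold shortfall in viable cells could explain that lag while colonies still look nearly normal. The mutant may also just recover slowly from stationary phase.

Grow both strains to mid log phase, dilute to OD 0.05 in warm medium, and run them beside cultures started from saturation. Also sonicate briefly, count, and plate about 200 cells from each starter. If the lag disappears with log phase cells, use those from now on. Low colony counts mean death, while normal counts suggest slow recovery.

If the lag persists, compare slopes on a log scale, since slower doubling can look like lag. Check the actual well temperature, as condensin mutants are often temperature sensitive, and repeat at 25°C. If your plates are YPD, try liquid YPD too.

Variable final density is most likely evaporation or settling, especially if wild type varies as well. Use 150 µl, shake continuously, fill the outer wells with water, and scatter the replicates. A shaken flask will settle whether the reader is responsible.

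Before making doubles, test two or three independent isolates and go back to frozen stock each time, because segregation mutants readily pick up aneuploidy and suppressors.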